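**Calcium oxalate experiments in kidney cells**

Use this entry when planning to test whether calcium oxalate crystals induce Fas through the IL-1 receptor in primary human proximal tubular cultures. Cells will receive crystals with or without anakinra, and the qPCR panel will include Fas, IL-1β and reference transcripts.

1. Measure Fas across recombinant IL-1β dilutions, because it saturates much earlier than IL-1β mRNA.
2. Choose a fully inducing dose that generously covers the crystal cultures' exposure, which supernatants can understate.
3. Run vehicle, anakinra, ligand and both, reading Fas. IL-1β mRNA can fall tenfold while Fas remains induced.
4. If Fas persists, try more anakinra within nontoxic limits, although success is not assured.
5. Adopt a dose only if Fas returns to near baseline. Otherwise, record negative crystal results as inconclusive.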